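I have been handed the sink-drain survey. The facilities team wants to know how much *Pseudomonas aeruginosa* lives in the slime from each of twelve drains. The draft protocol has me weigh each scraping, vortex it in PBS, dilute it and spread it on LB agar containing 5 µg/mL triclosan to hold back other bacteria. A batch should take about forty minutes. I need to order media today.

What will the cells have been through when they reach the agar? They will have sat in PBS, and half an hour of that can stop viable *P. aeruginosa* from forming colonies on LB-triclosan despite its usual resistance. Different drains may hold different strains, which lose different amounts, so I could rank them wrongly. The loss also seems to vary with plating density, which rules out a single correction.

I will order ingredients for Vogel–Bonner minimal (VBM) agar and omit triclosan. It selects by metabolism, so I can keep my buffer. My fallback is triclosan plates with LB broth at every liquid step, kept cool and done quickly.

The evidence is from one laboratory, and I cannot assume it covers drain slime. I will put three independent cultures of each available isolate through my full PBS routine and look for a VBM-to-plain-LB count ratio near one. I will also confirm colony identities, since other drain organisms may grow.

Then CFU/g is colonies × dilution factor × suspension mL ÷ (plated mL × grams).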